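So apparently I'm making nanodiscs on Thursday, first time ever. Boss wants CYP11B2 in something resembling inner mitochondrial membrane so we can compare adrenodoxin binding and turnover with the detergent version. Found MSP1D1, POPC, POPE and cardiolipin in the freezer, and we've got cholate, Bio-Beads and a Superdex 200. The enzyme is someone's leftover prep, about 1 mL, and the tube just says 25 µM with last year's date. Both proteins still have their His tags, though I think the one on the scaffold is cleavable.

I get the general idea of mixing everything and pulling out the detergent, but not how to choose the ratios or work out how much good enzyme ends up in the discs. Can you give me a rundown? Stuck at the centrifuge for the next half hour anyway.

I'd start at 1 enzyme to 10 MSP1D1 to 530 lipids, using 45:35:20 POPC:POPE:cardiolipin by moles. Excess scaffold favors one enzyme per disc, and cardiolipin takes about two lipids' space.

1. Before Thursday, cleave the scaffold's tag (normally TEV) and collect the nickel flow-through, so only the enzyme is tagged.
2. Spin the enzyme and check that label by reduced CO difference (91 mM⁻¹ cm⁻¹, A450 minus A490) and by A393 (step 7). If it's mostly P420, get a fresh prep. Save half for your detergent comparison.
3. For 10 nmol enzyme, dry 5.3 µmol lipid thoroughly and dissolve in 150 µL of 100 mM cholate.
4. Add 100 nmol scaffold, buffer and enzyme to about 0.9 mL. Keep glycerol below about 4%, exchanging beforehand if necessary. Incubate for an hour on ice.
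5. Rock with 0.7 g washed, damp Bio-Beads at 4 °C, four hours to overnight.
6. Remove empty discs on nickel, then run the Superdex without detergent, following 280 and 417 nm.
7. Repeat the CO assay to check for P420. Dithionite only partly reduces CYP11B2, so CO concentrations can read low and inflate turnover. Instead, quantify an unreduced aliquot with 400 µM deoxycorticosterone (96 mM⁻¹ cm⁻¹ at 393 nm), or use a pyridine hemochrome assay if a 417 nm shoulder remains. With little P420, concentration times volume estimates intact enzyme recovered, whereas A280 includes scaffold. Match your disc and detergent assays on that P450 content.

Try small empty-disc batches first, at 45, 53 and 60 lipids per scaffold. A big void peak usually means too much lipid, but if it persists, drop cardiolipin to 10%.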